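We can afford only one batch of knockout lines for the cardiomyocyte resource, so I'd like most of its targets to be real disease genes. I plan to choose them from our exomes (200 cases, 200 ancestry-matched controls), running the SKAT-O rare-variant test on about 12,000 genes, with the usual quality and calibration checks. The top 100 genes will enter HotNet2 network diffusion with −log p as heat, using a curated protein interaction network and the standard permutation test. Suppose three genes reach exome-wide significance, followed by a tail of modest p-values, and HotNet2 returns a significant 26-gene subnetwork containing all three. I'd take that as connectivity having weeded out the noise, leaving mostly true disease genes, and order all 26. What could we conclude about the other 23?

I need to know whether a significant subnetwork makes its individual members credible. HotNet2 was built for tumour mutations, where recurrent selection puts real heat on many members of a pathway. Does this tail carry comparable signal?

With 12,000 calibrated tests, chance alone gives up to about 100 genes below p = 0.008, enough to fill the input list. With only 200 cases, power for modest rare-variant effects is low, so I expect most of the 97 tail genes to be null. Ancestry matching and calibration guard against inflation, but leave that chance tail intact.

Could connectivity sort them? Exome-wide significance means a heat of at least 5.4, while chance tail genes get roughly 2 to 4, so noise is hardly cold. Three real, neighbouring genes could anchor a component that collects nearby null genes. HotNet2 requires heat to flow both ways, which limits recruitment by one hot gene, but every gene here was selected to have heat to send back.

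Still, 26 is a lot, and the permutation test says the clustering is unusual. Unusual relative to what, though? Shuffling heat treats genes as interchangeable. In 400 people, only genes with enough rare-variant carriers can reach a small p-value, which favours long genes. Long sarcomeric, cytoskeletal and matrix proteins also interact with one another, so null genes could cluster and look convincingly cardiac. I don't know that this would happen, but the standard test doesn't exclude it.

Even if the clustering reflects disease, the test concerns component sizes and counts, with no error rate for membership. A module with eight true genes and eighteen passengers could pass, as could one with twenty true genes. Those would be very different purchases, and a knockout phenotype wouldn't settle it afterwards, since many genes matter to cardiomyocytes without causing this disease.

So the other 23 would be candidates, possibly enriched for disease genes, but I couldn't conclude that most are real. With one batch, I wouldn't order all 26. I would test the 23 in independent cases and controls, correcting for 23 tests, then order the three significant genes plus those that replicate, even if the batch is smaller.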